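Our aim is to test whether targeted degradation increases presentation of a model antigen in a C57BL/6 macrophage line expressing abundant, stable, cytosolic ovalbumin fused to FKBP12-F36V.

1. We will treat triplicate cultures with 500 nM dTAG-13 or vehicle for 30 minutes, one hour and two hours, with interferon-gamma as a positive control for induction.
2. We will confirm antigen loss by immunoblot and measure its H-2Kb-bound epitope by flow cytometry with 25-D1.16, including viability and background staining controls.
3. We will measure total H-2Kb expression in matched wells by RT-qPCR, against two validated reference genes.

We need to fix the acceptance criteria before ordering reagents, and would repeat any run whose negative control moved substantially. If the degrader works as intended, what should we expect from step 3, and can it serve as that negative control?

Step 3 measures H-2Kb messenger RNA, while the degrader acts on a protein that has already been made. dTAG-13 should send the ovalbumin fusion to the proteasome, supplying more SIINFEKL for loading onto existing and newly made class I molecules. Nothing in that route requires more H-2Kb transcription, so I expect antigen to fall, 25-D1.16 staining to rise, probably most clearly at two hours, and the transcript to stay level.

I first ask whether success could itself move the control. Extra peptide can stabilize class I molecules and help them reach the surface, so total surface H-2Kb might rise in a perfectly good experiment. That would complicate a control based on antibody staining, but it happens after translation and would not register by RT-qPCR.

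Could a burst of degradation induce the gene through stress or inflammatory signaling? Macrophages are responsive cells, but clearing one fusion protein is unlikely to do that, and two hours leaves little time for secreted cytokines to raise an already abundant transcript. If the compound or a contaminant did activate the cells, that is exactly what this control should flag. A misleading shift from normalization or cell death also seems unlikely to go unnoticed, given two validated reference genes and the viability staining.

The short window does matter for the positive control. Interferon-gamma raises class I transcription largely through intermediate factors that must be made first, so its effect may be small at two hours. I would give those wells an overnight exposure, so that a weak response isn't mistaken for a failed assay.

I am fairly confident, then, that step 3 will be flat and can serve as your negative control, specifically for transcriptional induction of H-2Kb. Go ahead, and define acceptance as a mean dTAG-13 to vehicle ratio within about 1.5-fold in either direction at each time point. That is roughly 0.6 of a cycle, a practical allowance for triplicate cultures in a well-behaved assay. Repeating a run that falls outside it is reasonable, because the intended mechanism should not put it there.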